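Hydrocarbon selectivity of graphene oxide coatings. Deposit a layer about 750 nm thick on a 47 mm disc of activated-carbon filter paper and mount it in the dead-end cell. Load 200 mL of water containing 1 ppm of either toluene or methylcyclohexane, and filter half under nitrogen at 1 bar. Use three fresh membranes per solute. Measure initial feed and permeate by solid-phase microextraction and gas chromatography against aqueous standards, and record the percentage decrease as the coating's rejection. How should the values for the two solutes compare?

I first want to compare the amount of solute with what could soak it up. Filtering 100 mL at 1 ppm delivers only 0.1 mg of hydrocarbon. The coating weighs roughly 2 mg, but the paper beneath it holds perhaps 100 mg of activated carbon. At a rough capacity of 10 mg per gram or more for either solute, it can take up at least 1 mg, ten times the load. Each fresh membrane renews that capacity.

Could the water pass too quickly for adsorption? A coating this thick should need hours or longer to pass 100 mL, giving roughly minutes of contact within the paper. That should capture most of whatever crosses the graphene oxide.

I also expect evaporation into the nitrogen headspace, especially for methylcyclohexane, whose air-water partition ratio is roughly fifty times that of toluene. This loss could be large and would also count as rejection.

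So I expect both solutes to show very high, probably near-complete, apparent rejection, with little difference between them. Those values would not reveal the coating's selectivity. I would use a low-sorbing support such as porous alumina, run uncoated-support controls, minimise headspace, and close a mass balance that includes the retentate once permeate concentrations have stabilised.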